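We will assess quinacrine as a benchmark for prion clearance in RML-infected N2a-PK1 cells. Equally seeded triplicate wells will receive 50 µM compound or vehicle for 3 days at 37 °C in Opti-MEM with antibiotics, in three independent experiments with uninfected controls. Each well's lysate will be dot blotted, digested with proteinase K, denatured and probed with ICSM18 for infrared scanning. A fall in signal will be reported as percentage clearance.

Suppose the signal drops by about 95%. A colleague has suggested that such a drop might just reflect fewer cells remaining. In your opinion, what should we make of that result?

The obvious reading is that quinacrine cleared about 95% of the protease-resistant PrP, which is tempting because it does have antiprion activity in N2a cells.

However, the blot measures signal per well, and equal seeding does not ensure equal cell numbers three days later. Quinacrine's antiprion effect occurs at roughly 0.3 to 1 µM, while toxicity begins at a few micromolar. At 50 µM for three days, most cells will probably die and detach, which could produce the entire drop. Uninfected controls only establish background, and independent repeats would reproduce the same killing.

The experiment should be redone over roughly 0.1 to 5 µM, with viability measured in parallel and equal total protein loaded before digestion. Normalising the 50 µM wells would not rescue them, since so little healthy material would remain.

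Your colleague's explanation is the likely one. The drop cannot be reported as clearance, and the benchmark should be a concentration that lowers the signal while leaving cell numbers close to vehicle.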